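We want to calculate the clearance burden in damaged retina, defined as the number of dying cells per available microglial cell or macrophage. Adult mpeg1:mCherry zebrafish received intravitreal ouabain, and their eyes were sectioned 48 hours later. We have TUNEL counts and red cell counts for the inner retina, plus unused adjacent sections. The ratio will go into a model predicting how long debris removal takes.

Dividing dying cells, D, by red cells, R, inflates the burden, because many apparent macrophages lack mCherry after acute injury. If a fraction f of N phagocytes is unlabelled, R = N(1 − f), so D/R = (D/N)/(1 − f). Healthy retina cannot supply f, because there it is nearly zero. Measure N directly instead: stain for L-plastin and count every intact nucleus it surrounds, regardless of mCherry. Confirm on neighbouring sections that Mpx-positive neutrophils are rare and H&E shows mainly macrophages, subtracting neutrophils if necessary. Then use D/N, with both counted per equal retinal length.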